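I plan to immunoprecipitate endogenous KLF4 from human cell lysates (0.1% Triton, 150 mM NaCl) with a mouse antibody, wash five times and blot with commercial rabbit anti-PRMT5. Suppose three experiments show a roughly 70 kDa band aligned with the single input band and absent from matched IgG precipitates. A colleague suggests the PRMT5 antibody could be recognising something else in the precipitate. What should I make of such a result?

A co-immunoprecipitation blot identifies a partner by both antibody recognition and size, with the input showing what the antibody detects in the whole lysate and the IgG control showing what comes down regardless of bait. PRMT5 runs at about 70 kDa, which fits your band.

For your colleague to be right, another protein would have to react with an antibody that gives just one band in lysate, migrate exactly with PRMT5 and be selectively recovered by anti-KLF4. Nothing here points to that coincidence. The usual impostors are the precipitating antibody's chains, but these run near 50 and 25 kDa, are mouse proteins poorly seen by anti-rabbit detection, and would appear in the matched IgG lane too.

I would take the band as PRMT5 and report that endogenous PRMT5 reproducibly co-immunoprecipitates with KLF4. Three consistent experiments with those controls are good evidence that the two associate in these lysates, whether by direct contact or through other members of a complex.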